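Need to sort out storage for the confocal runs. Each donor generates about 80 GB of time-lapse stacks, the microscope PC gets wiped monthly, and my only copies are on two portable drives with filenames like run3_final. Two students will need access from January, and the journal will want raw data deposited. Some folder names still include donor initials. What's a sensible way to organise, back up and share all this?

Put the master copy on your institution's backed-up research storage, and ask IT this week. Allow about 160 GB per donor to cover analysis, or roughly 5 TB for 30 donors. If they can't provide it, buy a NAS with mirrored drives and arrange an off-site backup.

First copy both portable drives across unchanged and verify them with checksums. Then make one folder per coded donor and session, with names like D012_2025-03-14_vehicle_run03, and log old and new names. Keep the original microscope files in a read-only raw folder, with analysis and scripts elsewhere. One spreadsheet should list each run's donor code, treatment and settings. Fill it in now, while you remember what run3_final was.

Replace initials with codes before sharing, and keep the key separately with restricted access. Check the image metadata too, since it often retains original names and paths.

From now on, transfer data on the day you acquire it. Keep an encrypted extra copy in another building, refreshing it with the coded files, and test a restore. Give the students their own logins, with read access to raw data and their own working folders.

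For the journal, the BioImage Archive is free and takes datasets this large. Check now that your donor consent covers public deposition.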